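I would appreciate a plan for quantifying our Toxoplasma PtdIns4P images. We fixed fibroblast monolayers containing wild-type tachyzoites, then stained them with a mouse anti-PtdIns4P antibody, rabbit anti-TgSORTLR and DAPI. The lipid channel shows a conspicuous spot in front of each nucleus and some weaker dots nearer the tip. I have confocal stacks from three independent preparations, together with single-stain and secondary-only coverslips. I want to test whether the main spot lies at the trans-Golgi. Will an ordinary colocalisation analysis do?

Yes, it will. A spot in that position needs extra scrutiny when living parasites make large amounts of a high-affinity sensor such as P4M or FAPP1. The sensor can produce a cluster of small vesicles loaded with dense granule cargo, which then passes for the Golgi. Your parasites are wild type, and the antibody arrived after fixation. It had no opportunity to interfere with granule maturation, so you need neither an expression series nor a cargo comparison.

1. Inspect the secondary-only coverslips for nonspecific signal and the single stains for bleed-through. Check that the channels are aligned.
2. Use stacks acquired with the same settings, and exclude any with saturated pixels in the region you will measure.
3. Choose vacuoles from the DAPI channel so that attractive lipid staining does not steer your selection. Record which parasites are dividing, since their Golgi elongates and duplicates.
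4. Outline individual parasites, leaving out the host cell, which has its own PtdIns4P. Subtract background by the same rule throughout.
5. Calculate the Pearson coefficient between the lipid and TgSORTLR channels within each outline. Work on the stacks, because projections can merge objects at different depths.
6. Estimate chance overlap by shifting one channel within the outline and recalculating. Draw a line profile through the main spot to see whether the two peaks coincide.
7. Average parasites within each vacuole, then vacuoles within each preparation. Show the three preparation means as your independent replicates.

If the peaks coincide and the correlation consistently exceeds the shifted values, report PtdIns4P staining at the Golgi/trans-Golgi, within confocal resolution. Describe the weaker dots as additional apical puncta. As with any lipid immunostaining, fixation and permeabilisation affect which membranes the antibody reaches, so state your conditions and avoid converting brightness into relative amounts of lipid.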